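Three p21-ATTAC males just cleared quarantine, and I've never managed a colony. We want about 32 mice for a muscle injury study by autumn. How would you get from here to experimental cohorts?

Confirm each male's genotype and zygosity by copy-number qPCR, and ask the supplier about background. Then house each with two 8-week-old females of that strain, usually C57BL/6J. Six litters give roughly 36 pups, half of them carriers if the sires are hemizygous. Allow two or three rounds for 32 carriers, or double the females if you need one sex.

Gestation takes three weeks, so the first 12-week-old mice arrive about four months after pairing. Genotype at two weeks, wean by sex at three, and reserve replacement breeders.

Budget about three more months for homozygotes, since one copy can be too weak for single-dose ablation in skin wounds. That may not hold in other colonies or in muscle, so check p21-positive cell depletion in a few injured carriers while intercrossing others. A quarter of those pups will be homozygous, so 32 takes about 128.

Run staggered, age-matched cohorts, randomizing littermates of the same zygosity to dimerizer or vehicle within sex, and keep some noncarriers as drug controls. Never regroup the stud males, as they will fight.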